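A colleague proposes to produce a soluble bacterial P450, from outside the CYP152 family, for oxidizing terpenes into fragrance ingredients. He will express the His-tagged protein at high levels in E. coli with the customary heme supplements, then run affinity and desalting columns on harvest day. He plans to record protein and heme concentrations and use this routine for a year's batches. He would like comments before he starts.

A P450's protein yield and its heme-bound yield can differ widely, because E. coli can make the polypeptide faster than it supplies heme. Overexpressed CYP152 decarboxylases purify about half loaded even from supplemented cultures. Incubating their lysate with hemin lifts that to about three quarters and gives roughly 50% more heme-bound enzyme. His enzyme belongs to another family, so he should check for the same benefit before adding a day to every batch.

I recommend dividing the first preparation as follows.

1. Lyse in a suitable buffer, such as 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Centrifuge, treat the supernatant with 0.1% (v/v) polyethylenimine, and centrifuge once more.
2. Measure total protein and split the lysate equally. Purify one half immediately, as in step 4.
3. **Incubate the other half for 16 hours with 0.02 mg hemin per mg of its total protein.** Reasonable starting conditions are hemin freshly dissolved in dilute NaOH, dropwise addition, a pH check, and mixing at 4 °C away from light. Remove any precipitate by centrifugation afterward.
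4. Bind each half separately to Ni-NTA, wash at 50 mM imidazole and elute at 250 mM. Gel-filter into 50 mem sodium phosphate and 300 mM NaCl, pH 7.5. Both columns help remove free hemin.
5. Determine the molar ratio of heme to enzyme with pyridine hemochromagen and Bradford assays, and measure the total activity recovered from each half.

If the untreated half is already nearly full, his original routine stands. If treatment raises heme content without raising activity, the extra heme may be misbound, and he should leave the step out. The same decision applies if occupancy does not improve. If occupancy and total activity both increase, he should write a single 16-hour incubation into the year's protocol.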